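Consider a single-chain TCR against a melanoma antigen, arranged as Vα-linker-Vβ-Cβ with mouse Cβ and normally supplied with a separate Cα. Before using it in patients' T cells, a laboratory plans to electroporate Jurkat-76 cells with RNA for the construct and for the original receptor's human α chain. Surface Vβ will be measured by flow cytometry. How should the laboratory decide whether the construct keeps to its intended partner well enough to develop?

A lone α can bring such a construct to the surface, whereas full-length human β can remove most of this mispairing. Testing α alone can therefore condemn a usable receptor. The essential comparison is with and without β.

1. Silence the construct with a CDR3α point mutation. Confirm that, with Cα, it reaches the surface but binds no multimer.
2. Express it alone, with Cα, with parental α, and with parental α plus a human β from another Vβ family. Electroporate 5 μg RNA per 5 × 10^6 cells.
3. After 12 hours, stain for its Vβ and with cognate multimer. Restored binding indicates Vα replacement, although it says nothing about new specificities.
4. In primary T cells, compare silenced construct plus parental α against silenced construct plus Cα. Measure multimer binding and function against pulsed peptide (10^−6 M for proliferation) and processed antigen.

The last step matters because hybrids hidden by competition can still function in primary cells overexpressing parental α. Keep a construct whose restored binding disappears with β, but advance it only after that test.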